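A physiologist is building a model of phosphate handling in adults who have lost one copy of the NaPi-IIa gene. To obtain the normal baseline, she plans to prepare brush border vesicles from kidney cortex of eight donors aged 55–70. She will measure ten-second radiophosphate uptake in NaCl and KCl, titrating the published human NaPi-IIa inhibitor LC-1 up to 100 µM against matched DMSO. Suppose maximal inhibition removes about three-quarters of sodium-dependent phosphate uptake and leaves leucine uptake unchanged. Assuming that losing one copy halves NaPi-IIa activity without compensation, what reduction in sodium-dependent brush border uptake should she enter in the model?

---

The arithmetic is simple: if NaPi-IIa carries three-quarters of sodium-dependent uptake, halving it removes 37.5 percent. What I need to decide is whether the fraction blocked by LC-1 really is the NaPi-IIa fraction.

The KCl condition accounts for sodium-independent uptake and binding, matched DMSO covers the solvent, and ten seconds is a reasonable approximation to initial rate. Unchanged leucine uptake argues against leaky vesicles or a collapsed sodium gradient. Donor age could limit extrapolation to young adults, but seems a modest concern for an adult model.

Leucine tells me nothing, however, about other phosphate carriers. Human brush border also contains the closely related NaPi-IIc, and being published as a NaPi-IIa inhibitor does not establish that a compound spares its relatives at 100 µM. I do not know LC-1's selectivity well enough to assume that, and maximal inhibition is where any cross-reaction would count most.

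Would that matter much? In mice, NaPi-IIa dominates and the error would be small. In humans, losing NaPi-IIc causes persistent phosphate wasting, whereas disease from NaPi-IIa loss is often most evident in infancy and eases with age. NaPi-IIc could therefore carry a substantial share in these donors, and I suspect the three-quarters includes some of it, although I cannot establish that from these data.

She should treat 37.5 percent as an upper bound, with the true reduction more likely than not smaller. Before fixing the parameter, I would titrate LC-1 against expressed human NaPi-IIa and NaPi-IIc in her uptake buffer. She should then enter half the vesicle fraction removed at a concentration that blocks IIa while sparing IIc. If no such window exists, this experiment supplies only the ceiling.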